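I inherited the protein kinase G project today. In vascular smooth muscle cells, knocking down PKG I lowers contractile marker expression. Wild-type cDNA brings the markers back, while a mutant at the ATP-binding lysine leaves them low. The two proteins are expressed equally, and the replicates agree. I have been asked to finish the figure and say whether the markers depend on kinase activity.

What catches my eye is that PKG binds cGMP outside its catalytic domain, giving me another way to disable it. It also binds partners, and the lysine mutant might disturb those interactions despite normal expression.

I'll substitute single cGMP-contacting residues, identify variants that stay inactive with cGMP present, and compare their rescue with the lysine mutant's at matched levels. One that restores the markers would argue against needing catalysis, provided sensitive assays reveal no residual phosphorylation. If every route fails, dependence becomes likelier, though unproven. Today's legend can only say that this mutant did not rescue.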